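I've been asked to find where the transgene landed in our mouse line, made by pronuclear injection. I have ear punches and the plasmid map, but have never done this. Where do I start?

I'd outsource this to a targeted locus amplification (TLA) service or get nanopore genome sequencing at about 20 to 30 times coverage. Pronuclear injection usually produces tandem arrays, often with rearrangements, so PCR walking tends to find neighbouring transgene copies.

First confirm carriers by PCR on your punches, establish exactly which fragment was injected, and check breeding records. About 50% transmission from hemizygous outcrosses suggests one locus. Contact the provider before collecting tissue, since TLA typically uses spleen or bone marrow cells, and nanopore needs micrograms of intact DNA.

If you're limited to punches, try inverse PCR with nested primers facing outward from each end.

Confirm both junctions by PCR and Sanger sequencing, with a wild-type control, and check for deleted host DNA. A three-primer assay will then give you zygosity.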